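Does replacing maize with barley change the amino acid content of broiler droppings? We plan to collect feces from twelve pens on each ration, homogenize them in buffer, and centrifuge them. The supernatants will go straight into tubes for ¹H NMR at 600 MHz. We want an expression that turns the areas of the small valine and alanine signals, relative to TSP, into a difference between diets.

These supernatants are unfiltered, so their small peaks will sit on a broad background that varies between samples. Over a window of width w,

integral = metabolite area + w × b,

where b is the mean background height. Between diets, therefore,

Δintegral = Δmetabolite area + w × Δb.

For weak peaks, the last term can rival the first, and dividing by TSP cannot cancel it. Ultrafiltration brings b near zero, although it may also remove some metabolite. So wash 3 kDa filters free of glycerol, spin 350 μL of every supernatant through (14,000 × g, 30 minutes, 4 °C), and integrate the filtrate spectra.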